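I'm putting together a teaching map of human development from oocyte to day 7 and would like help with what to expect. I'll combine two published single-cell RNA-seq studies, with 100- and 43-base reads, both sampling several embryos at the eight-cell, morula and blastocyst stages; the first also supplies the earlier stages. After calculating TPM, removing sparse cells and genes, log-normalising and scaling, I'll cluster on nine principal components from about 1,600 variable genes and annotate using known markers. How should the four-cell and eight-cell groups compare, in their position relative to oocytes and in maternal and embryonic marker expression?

The major wave of human embryonic genome activation occurs between the four- and eight-cell stages, so the largest early change in expression should fall there.

One complication is that oocytes and four-cell embryos come only from the first study, whereas eight-cell embryos come from both. Read length and library preparation affect genes differently, and neither TPM nor scaling cancels this. To create a false boundary, however, the study effect would have to rival a turnover involving thousands of genes, which is unlikely. The shared stages provide a direct check: the first study's eight-cell samples should separate from its own four-cell samples and lie near those of the second study.

TPM also measures proportions, so falling maternal markers reflect both degradation and dilution by new transcripts. This affects the size of the change without reversing its direction.

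The four-cell group should therefore sit near oocytes, zygotes and two-cell embryos, possibly in the same cluster, with abundant maternal transcripts such as ZP2, ZP3 and GDF9 and little embryonic expression. The eight-cell group should lie distinctly farther away, towards the morula, with reduced maternal transcripts and strong LEUTX, ZSCAN4 and TPRX1 expression. A few eight-cell blastomeres may be intermediate because activation is asynchronous.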